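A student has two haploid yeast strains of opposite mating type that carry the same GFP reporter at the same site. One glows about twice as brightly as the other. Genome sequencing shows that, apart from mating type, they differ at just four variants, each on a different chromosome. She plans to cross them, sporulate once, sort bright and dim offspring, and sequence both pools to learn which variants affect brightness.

**When does a single meiosis hide loci?**

It hides them when linked alleles with opposing effects travel together and cancel. Unselected intercrossing before sorting can separate them, although results across labs are mixed, so check any gain against a one-meiosis population.

**Could that happen here?**

No. Her four variants lie on different chromosomes and already assort independently, so extra meioses would expose nothing.

**What should she do?**

She should proceed as planned: sporulate once, sort both tails, compare allele frequencies between the pools, and confirm the shifts in an independent replicate.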